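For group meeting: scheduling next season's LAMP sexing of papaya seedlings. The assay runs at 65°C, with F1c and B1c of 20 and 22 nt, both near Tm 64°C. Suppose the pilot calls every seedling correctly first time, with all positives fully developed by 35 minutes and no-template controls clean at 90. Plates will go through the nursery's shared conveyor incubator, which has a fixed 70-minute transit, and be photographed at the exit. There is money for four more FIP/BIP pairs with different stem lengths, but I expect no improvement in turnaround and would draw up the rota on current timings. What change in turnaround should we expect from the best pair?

I first need to see what sets the time to a result. Positives are fully developed by 35 minutes, but the photograph is taken when the plate leaves the conveyor at 70. The chemistry therefore already finishes with 35 minutes to spare.

Could different stem lengths speed it up? They could, since F1c and B1c govern how readily the ends fold back and prime further synthesis. The present lengths and melting temperatures look reasonable for 65°C, though that doesn't make them optimal. Suppose, generously, that the best new pair halved the development time to about 18 minutes. The plate would then ride for another 52 minutes and be photographed at exactly the same moment.

That leaves indirect savings through fewer repeats. The pilot, as stipulated, calls every seedling correctly first time, so there are no reruns to remove. Late nonspecific amplification could matter with a long incubation, but the no-template controls are clean at 90 minutes, 20 beyond the exit, and the correct calls argue against trouble from the negative seedlings' DNA. Slower warming on the conveyor or a somewhat poorer extract would have to double the development time to threaten the readout, which seems unlikely as a routine event. Faster primers also wouldn't shorten sampling, extraction or the queue for the incubator.

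I expect a change of zero minutes from the best pair, and I'm very confident of that while the transit stays fixed. Draw up the rota on current timings and keep the money for the four extra pairs.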